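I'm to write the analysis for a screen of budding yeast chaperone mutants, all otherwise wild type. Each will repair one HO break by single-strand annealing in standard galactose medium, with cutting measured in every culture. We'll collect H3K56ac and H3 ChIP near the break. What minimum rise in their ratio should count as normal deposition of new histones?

Uneven cutting is the obvious concern, but we'll have it measured for each culture.

More troubling is that I'd be grading an inflow by a standing level. When outflow is comparable, very different inflows can yield the same number. Mice with poorly migrating macrophages can have normal abdominal counts, possibly because exit slows along with entry. For me, deposition is entry and deacetylation is exit, so healthy and defective strains could both fail any threshold.

Indeed, wild type stays about flat at this kind of break, active checkpoint notwithstanding, probably because sirtuins remove the mark before it can collect. I'll ask for matched cultures with and without 25 mM nicotinamide, added before reassembly and kept in. The resulting rise doesn't last, so we need tight sampling around each strain's own repair time, plus an uncut locus. I'll derive the threshold from treated wild-type peaks, and score assembly itself by recovery of total H3.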